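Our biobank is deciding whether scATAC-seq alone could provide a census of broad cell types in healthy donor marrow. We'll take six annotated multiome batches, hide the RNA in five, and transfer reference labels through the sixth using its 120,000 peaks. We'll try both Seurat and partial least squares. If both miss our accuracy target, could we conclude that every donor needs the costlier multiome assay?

Both arms of your test receive the same representation, one that scatters a cell's limited signal across a huge number of variables. When an input is dominated by gaps, different algorithms can fail together, and their agreement says little about what the measurement could deliver in another form.

Your two methods would share a peak matrix that is mostly zeros. You could therefore underrate ATAC, and pay for RNA that you don't need.

For healthy marrow, both methods can make fewer mistakes when given gene activity scores. That is easy to overlook, since a bridge frees you from converting to genes. Aggregation probably strips out more noise than enhancer information, but the evidence comes from limited data, and the improvement may or may not reach your target.

Add gene activity to the test before deciding. Total the fragments in each gene body plus 2 kb upstream, keep definitions and normalization constant across batches, and supply this as the bridge's ATAC side. Harmonize the label categories, give all six batches a turn as bridge, and average the misclassification rates across types. Judge ATAC alone by whichever input gives the lower error.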